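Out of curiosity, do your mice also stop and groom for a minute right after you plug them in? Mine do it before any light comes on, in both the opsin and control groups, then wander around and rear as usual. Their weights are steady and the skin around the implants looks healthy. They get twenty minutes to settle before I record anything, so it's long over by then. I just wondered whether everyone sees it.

Yes, that's very commonly seen. Mice often groom just after being handled, partly to put their fur back in order and partly as they come down from the mild stress of being held and tethered.

Since it happens in both groups before any light, and they go back to exploring with steady weights and healthy skin, nothing here suggests a problem. Twenty minutes is a sensible settling period, so I'd carry on exactly as you are.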